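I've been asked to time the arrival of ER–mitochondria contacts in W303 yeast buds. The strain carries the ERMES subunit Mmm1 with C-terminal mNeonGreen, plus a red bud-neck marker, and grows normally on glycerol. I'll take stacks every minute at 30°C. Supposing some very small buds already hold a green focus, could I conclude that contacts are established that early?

The obvious worry is a crippled tether, but growth on glycerol argues against that. What bothers me is that a single label would certify each object. Labels are often shared by things nobody examined when they were declared specific, and the intended target gets the credit. Worm researchers meet this with "excretory cell" promoters that are also active elsewhere in embryos, so a rescue may be attributed to the wrong cell.

My equivalent is a cluster of an ER protein in a bud that mitochondria haven't reached. I'd date the first contact too early.

And tagged Mmm1 does form foci without mitochondria or partner subunits, in roughly a quarter of cells, for unknown reasons. Healthy growth doesn't exclude them, so I could claim only "Mmm1 foci". I'll tag endogenous Mdm34 at its C terminus instead, add a matrix marker in a separate colour, and score arrival only when a focus adjoins a mitochondrion in an individual slice.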